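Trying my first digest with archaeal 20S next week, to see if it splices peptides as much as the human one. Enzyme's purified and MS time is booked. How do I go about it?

Run it alongside human 20S on the same pure 20 to 30-mers, ideally including a known splicing substrate. Start with 40 µM peptide and 1 µg enzyme in 50 µL of 20 mM HEPES, pH 7.5 at reaction temperature, in triplicate.

Use 37 °C for human and about 60 °C for Thermoplasma, adjusting for your species (halophiles need molar salt, then desalting). Check activity with Suc-LLVY-AMC this week.

Stop aliquots in 1% formic acid at 0, 15, 60 and 240 minutes and overnight. Include no-enzyme controls at both temperatures, since synthesis errors and heat damage mimic products. Digested impurities can look spliced yet escape these controls, so search undigested substrate for deletions and exclude products sharing their junctions. Confirm key hits with independently synthesized substrate.

Search ordinary and spliced sequences together, then compare the spliced share of product signal at roughly 50% substrate consumption, so speed doesn't confound the result.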